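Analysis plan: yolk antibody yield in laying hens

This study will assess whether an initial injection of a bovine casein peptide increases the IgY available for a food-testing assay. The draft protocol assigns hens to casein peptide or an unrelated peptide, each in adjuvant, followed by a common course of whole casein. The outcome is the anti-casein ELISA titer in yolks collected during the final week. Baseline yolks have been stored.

We will add a concurrent adjuvant-only priming arm. Unrelated peptides can depress subsequent titers about threefold despite lacking homology or early immunogenicity, so two arms cannot distinguish benefit from suppression. Support for this is sparse and from mice, and no fixed correction will be applied.

ANOVA with Tukey intervals will compare log10 titers across all arms. Enhancement will be declared only if casein peptide exceeds both comparators. If it resembles adjuvant alone and the unrelated arm is lower, we will report control suppression. Wide intervals will be reported as inconclusive.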